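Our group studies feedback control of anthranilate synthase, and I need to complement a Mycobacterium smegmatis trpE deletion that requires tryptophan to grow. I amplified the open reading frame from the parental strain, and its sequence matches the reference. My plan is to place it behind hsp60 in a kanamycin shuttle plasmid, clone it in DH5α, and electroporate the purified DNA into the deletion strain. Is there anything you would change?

I would keep your plan. The trpE constructs that can defeat DH5α under this promoter carry feedback-resistant alleles, whose products keep working however much tryptophan is present. Those ligations are best sent straight into the mycobacterium. Your insert matches the reference, so its enzyme retains normal inhibition, and wild-type trpE can be cloned under hsp60 in E. coli. Skipping that host would cost you transformation efficiency and easy screening for no expected gain.

Ligate directionally, transform DH5α, and check a handful of minipreps by restriction digestion. Sequence the promoter and coding region of a positive clone. Should nothing come up, begin with the ordinary checks on vector preparation, ligase and cell competence.

Next, introduce the confirmed plasmid and the empty vector into separate aliquots of the deletion strain. Include tryptophan during recovery and kanamycin selection so that both can form colonies. Finally, wash the cells and spot them on defined medium with and without tryptophan, beside the parent. Complementation should restore growth without the supplement, while the empty-vector strain should still need it.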